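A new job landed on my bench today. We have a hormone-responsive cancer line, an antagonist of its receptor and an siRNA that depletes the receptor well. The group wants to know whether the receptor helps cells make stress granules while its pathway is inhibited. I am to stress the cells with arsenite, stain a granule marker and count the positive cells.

What would a helper's absence look like? Probably just slower assembly, and only under gentle stress. For the androgen receptor, the effect vanishes above about 100 µM arsenite, which rules out the usual 500 µM. Even a half-maximal dose found in vehicle would overshoot, because the antagonist makes granules easier to trigger.

So I must calibrate with the drug present. Control-siRNA cells get a day of antagonist (10 µM if it is enzalutamide) or vehicle, followed by an hour at 0, 10, 20, 50 or 100 µM arsenite. I will keep the smallest dose at which drug-treated cells clearly respond while either agent alone does nothing. My starting guess is 20 µM.

The clock matters too, since depleted cells catch up. I will compare the two siRNA groups under both agents at 30, 60 and 75 minutes. If an early gap closes, I will call it a delay.

These numbers have a narrow basis, so I should follow my controls' pace and try a second siRNA. I also need blots showing unchanged granule proteins, and high-dose wells showing that both groups can assemble.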